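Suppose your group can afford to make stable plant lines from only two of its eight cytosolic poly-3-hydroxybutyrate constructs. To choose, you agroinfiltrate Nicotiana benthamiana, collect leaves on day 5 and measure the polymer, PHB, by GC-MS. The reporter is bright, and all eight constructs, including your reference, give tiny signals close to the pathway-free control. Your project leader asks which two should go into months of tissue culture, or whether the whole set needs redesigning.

You cannot make either decision yet. Pick the two tallest peaks and you may spend months on noise. Redesign everything and you may throw away good constructs. Why? Because a functioning cytosolic pathway can show no detectable PHB on day 5. The reporter peaks early, while the polymer takes much longer to collect.

So run the screen again, with about ten biological replicates per construct. Mark where you infiltrate. Five days later, go back into those same places with identical mixtures from new cultures, and do that for the controls too. Then harvest on day 13. I know you have heard that PHB hurts plants. Write down any damage you see, but give the product time to appear.

Now look at your reference. Is it above the controls and the quantification limit? Only then should you draw up a shortlist. And keep a construct that makes polymer even if its final immunoblot is empty.

Nobody should call day 13 the ideal. If you want a quicker screen, first show in a pilot that it gives measurable polymer.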